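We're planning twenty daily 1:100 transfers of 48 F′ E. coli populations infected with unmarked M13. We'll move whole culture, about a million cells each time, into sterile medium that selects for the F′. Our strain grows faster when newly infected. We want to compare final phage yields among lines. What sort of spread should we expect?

You might fear losing the infection by chance at a bottleneck, but a million mostly infected cells is ample to carry it across.

The risk comes between transfers, where a dispensable element has to be handed on at every division. If that sometimes fails, noncarriers can build up however large the inoculum is.

This probably underlies M13's tendency to die out under your regime, notwithstanding the growth benefit and F′ selection. Expect many zeros, quite possibly in most lines, leaving few yields to compare.

To keep the phage, make about 1% of each inoculum uninfected ancestor. Raise it overnight from frozen stock, dilute it a hundredfold, and add a volume equal to that of the transferred culture, correcting for any difference in density. Lines without phage can still grow rapidly, so check them all every five days by spotting 2 µl of filtrate on an ancestor overlay, and test the negative ones by PCR.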